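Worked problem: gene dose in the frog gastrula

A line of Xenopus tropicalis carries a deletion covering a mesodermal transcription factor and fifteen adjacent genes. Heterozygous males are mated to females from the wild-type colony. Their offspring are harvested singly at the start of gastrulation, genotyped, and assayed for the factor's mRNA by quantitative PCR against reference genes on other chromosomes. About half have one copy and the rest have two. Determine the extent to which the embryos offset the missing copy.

Begin any problem of this kind by asking who made the eggs. A female heterozygous for a multigene deletion may provision them abnormally, and this can elevate even a transcript made only by the embryo. Partial compensation can then pass for complete, and the cross must be reversed to obtain a trustworthy figure. In the present problem, every egg came from a wild-type female. The ordinary comparison between siblings is therefore sound.

Convert the normalized PCR values to a linear scale, and divide the average for one-copy embryos by the average for their two-copy siblings. Call this quotient R. Without any adjustment by the embryo, R would be 0.5, so the proportion of the shortfall made good is (R − 0.5)/0.5, or 2R − 1. A quotient of 0.65, for instance, would correspond to 30% compensation.

Obtain confidence limits by bootstrapping embryos within each clutch and genotype, and check that separate clutches tell a similar story. The result can be reported as the embryos' own response to the deletion, with no maternal correction.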